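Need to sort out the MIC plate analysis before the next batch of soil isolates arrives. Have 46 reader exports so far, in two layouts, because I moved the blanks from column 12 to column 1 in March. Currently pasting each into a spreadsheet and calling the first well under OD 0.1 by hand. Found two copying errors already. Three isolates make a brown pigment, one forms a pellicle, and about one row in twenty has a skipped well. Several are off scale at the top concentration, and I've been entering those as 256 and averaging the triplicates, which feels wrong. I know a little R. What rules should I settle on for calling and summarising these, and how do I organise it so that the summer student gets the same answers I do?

Use one R script that reads untouched exports, a layout file for each design, and a manifest listing filename, date, layout, isolates and drug. The student then only adds exports and manifest rows.

Write these rules into the script and a one-page README:

- Subtract the median blank and call growth at OD 0.1 or above, after checking that cutoff against a few plates by eye.
- The MIC is the lowest concentration with no growth there or above. Flag single skips, and repeat rows with multiple skips or suspected contamination.
- Reject plates with failed growth, sterility or reference strain controls.
- If 256 is your top concentration, record growth there as >256, storing the sign separately. Record complete inhibition as ≤ the lowest concentration.
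- Report the median and range, so 128, >256 and >256 gives >256. Averaging treats limits as measurements.
- Read the pigment and pellicle isolates by eye and photograph them. Enter those calls in an overrides file with a reason and initials.

Have the script draw plate heatmaps with the calls marked, which makes a wrong layout obvious. Run all 46 exports and investigate disagreements with your spreadsheet, then give the student five awkward plates to call independently before starting.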